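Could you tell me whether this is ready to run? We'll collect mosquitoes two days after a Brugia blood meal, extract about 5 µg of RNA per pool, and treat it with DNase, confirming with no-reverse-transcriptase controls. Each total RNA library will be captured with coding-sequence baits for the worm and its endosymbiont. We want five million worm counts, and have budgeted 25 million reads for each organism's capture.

Genomic DNA is the first worry with capture, but your digestion and controls deal with it.

What stops me is the identical budget for unlike targets. It assumes that a purification leaves the same proportion of useful material in each, and wherever that fails, the dirtier preparation ends up undersampled.

Here that may be the worm. Even with the endosymbiont at about 90% coding, multimapping rRNA can leave only 20-30% of nematode-mapped reads countable. Scarce early larvae belong at the low end. If a quarter of reads map to the worm, you'd get about 1.25 million counts and miss weak transcripts.

So don't count on capture to replace poly(A) selection. Split the RNA, capturing the bacterium from total RNA libraries and the worm from poly(A)-selected ones, where about 50% should be coding. The effect is unexplained and other labs' findings are mixed, so pilot your lightest infection, retaining multimappers, before fixing the depth.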